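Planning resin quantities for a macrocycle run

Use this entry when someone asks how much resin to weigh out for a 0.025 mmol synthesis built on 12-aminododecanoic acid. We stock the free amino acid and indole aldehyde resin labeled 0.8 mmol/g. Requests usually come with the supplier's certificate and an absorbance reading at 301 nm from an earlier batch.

These readings come from Fmoc released from anchored amine, so they reflect how well that particular batch was loaded. The label gives only capacity.

1. Dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid, because THF and dichloromethane dissolve it poorly.
2. Combine with 150 mg of resin, 5 mL of anhydrous methanol and 5 g of 3 Å molecular sieve pellets. Shake for 18 hours at 37 °C. Sieves matter most: substituting trimethyl orthoformate could triple your resin requirement. That estimate is lightly supported, so assay both before substituting.
3. Separate the suspension from the pellets, then add NaBH3CN (30 equivalents in 2.5 mL of anhydrous methanol) to make the attachment permanent. Allow 18 hours at room temperature. Vent in a hood, since hydrogen and HCN can escape, and use the cyanide waste container.
4. Wash with methanol, because sieve dust lowers apparent loading.
5. Install the assay label using Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) in DMF for 2 hours. Wash and dry thoroughly.
6. Treat a weighed sample with piperidine and read A at 301 nm in a 1 cm cell. Loading in mmol/g is A × volume (mL) × dilution factor / (7.8 × mass in mg). Divide 0.025 by this to obtain the grams needed.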